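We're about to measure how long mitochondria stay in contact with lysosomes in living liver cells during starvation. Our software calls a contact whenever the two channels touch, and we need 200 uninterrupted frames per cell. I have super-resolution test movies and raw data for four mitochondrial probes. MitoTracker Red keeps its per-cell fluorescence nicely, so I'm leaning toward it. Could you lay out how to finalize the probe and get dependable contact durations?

First establish that the probe still marks mitochondria at frame 200. Under sustained light, MitoTracker Red can pass into the endoplasmic reticulum (ER) and remain fluorescent. Per-cell intensity conceals this transfer, and your software could then count lysosomes touching ER as mitochondrial contacts.

Compare probes at equal illumination and similar initial cell brightness, adjusting loading if necessary. Use averaged raw frames for intensities if processing has rescaled the movies. Give every cell a fixed boundary and a neighboring cell-free patch.

The essential job is to locate mitochondria anew in each image, since they move. Lightly blur a copy and let one automatic rule, such as Otsu, choose a fresh threshold per frame. A constant cutoff would discard fading pixels and understate the decline. Review masks from the beginning, middle and end. Where they admit ER or lose dim mitochondria, truncate the analysis or segment a separate mitochondrial marker.

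Return to the unfiltered images and record mean intensity for mitochondria (M), the entire cell (C), cytoplasm beyond a slightly expanded mask (O), and the empty patch (B). Divide M − B in each frame by its first-frame value, do likewise for C − B, and overlay the curves. Tabulate frames to 20% mitochondrial loss and final retention.

Next, follow (O − B)/(M − B). Suspect relocation if this grows, if cells initially brighten, or if the cell curve outlasts the mitochondrial one. Verify it with line profiles against an expressed ER marker. Separately, find when mitochondrial full width at half maximum in reconstructed images has grown by 25%, because swelling can also create apparent contacts.

Choose a probe that stays bright in mitochondria, with little ER signal or swelling, throughout your window. If none does, reduce exposure and retest. The segmentation and ratio are working suggestions, so repeat the ranking with slightly different thresholds before timing contacts.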